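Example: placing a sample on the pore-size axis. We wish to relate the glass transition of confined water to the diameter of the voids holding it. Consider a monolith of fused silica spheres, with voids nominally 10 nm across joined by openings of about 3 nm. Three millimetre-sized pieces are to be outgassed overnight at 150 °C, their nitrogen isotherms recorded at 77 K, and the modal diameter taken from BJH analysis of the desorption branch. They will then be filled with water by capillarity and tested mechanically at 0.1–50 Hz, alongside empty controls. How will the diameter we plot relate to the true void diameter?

BJH analysis assumes that each pore empties at a pressure set by its own diameter. Could the narrow openings upset this? Here they will, because a 10 nm void behind 3 nm necks stays full well below its equilibrium evaporation pressure. With necks this narrow, the nitrogen eventually cavitates at a relative pressure of roughly 0.45, largely regardless of void size, and BJH converts that step into a peak near 4 nm. All three pieces will share the error. The adsorption branch, analysed with a spherical-pore DFT model, would give a better estimate. As planned, we will plot roughly 4 nm, understating the true diameter about 2.5-fold.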